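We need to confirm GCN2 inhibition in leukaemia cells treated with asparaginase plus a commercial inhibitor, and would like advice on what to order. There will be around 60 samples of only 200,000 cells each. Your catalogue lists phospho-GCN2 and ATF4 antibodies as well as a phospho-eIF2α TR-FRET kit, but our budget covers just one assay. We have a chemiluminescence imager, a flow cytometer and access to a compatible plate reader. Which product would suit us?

We recommend the phospho-eIF2α TR-FRET kit. It typically needs only tens of thousands of cells per well and handles 60 samples more easily than blotting. Allow about 200 wells for duplicates and a pilot.

- Pilot the cell number and timing (try 2, 6 and 24 hours), lysing pellets in a small volume.
- Include vehicle, asparaginase alone, inhibitor alone and the combination, with equal viable cell numbers.
- Titrate the inhibitor, because other kinases also phosphorylate eIF2α and some GCN2 inhibitors activate the pathway at certain doses.

Loss of the asparaginase-induced signal supports GCN2 inhibition. The phospho-GCN2 (Thr899) antibody shows activation of GCN2 itself, although each lane may take a whole sample and still be faint. If your inhibitor is A-92 (GCN2-IN-1), that band can persist at effective doses. This may vary between cell types, so check it against phospho-eIF2α before relying on it. ATF4 often responds strongly but is further downstream.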